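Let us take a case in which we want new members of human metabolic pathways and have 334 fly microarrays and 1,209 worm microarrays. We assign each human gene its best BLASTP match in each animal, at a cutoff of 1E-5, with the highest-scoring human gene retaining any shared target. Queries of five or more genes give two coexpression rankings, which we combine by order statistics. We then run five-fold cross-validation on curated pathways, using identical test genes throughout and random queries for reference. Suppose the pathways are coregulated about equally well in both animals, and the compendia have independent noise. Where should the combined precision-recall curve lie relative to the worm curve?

Let's start with what differs between the two curves besides the added fly data. We score identical test genes, so the combined search gains nothing from an easier, more conserved test set, provided we also rank the same candidates. Each animal target belongs to only one human gene, so a held-out paralog cannot score well by sharing a query gene's expression profile.

We might still worry about wrong orthologs. A best hit at 1E-5 will sometimes be a paralog or merely share a domain, and those errors won't cancel exactly, since the merge relies on two mappings and the worm search on one. But a bad member of a five-gene query usually just dilutes the signal from the others. A mismapped candidate gets one uninformative rank, and a fly mapping that is right can partly rescue a worm mapping that is wrong. To reverse the comparison, errors would have to leave the fly ranking close to noise. That is unlikely for metabolic enzymes, which are generally well conserved.

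Next we have unequal compendia, and order statistics give both rankings an equal vote. Could 334 arrays drag down 1,209? If sampling noise were everything, fly correlations would be roughly 1.9 times noisier, and an equal vote could erase the gain. But hundreds of arrays already estimate strong correlations well, and much of the remaining error comes from unrelated genes that really are coexpressed under one compendium's conditions. With similar pathway coregulation and independent noise, true members tend to rank high twice, whereas those false hits rarely do.

So we expect the combined curve to lie above the worm curve over most of the recall range, most visibly at low to moderate recall, with both converging toward the random-query baseline near full recall. The gain may be moderate, and an occasional pathway may do better in worm alone.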